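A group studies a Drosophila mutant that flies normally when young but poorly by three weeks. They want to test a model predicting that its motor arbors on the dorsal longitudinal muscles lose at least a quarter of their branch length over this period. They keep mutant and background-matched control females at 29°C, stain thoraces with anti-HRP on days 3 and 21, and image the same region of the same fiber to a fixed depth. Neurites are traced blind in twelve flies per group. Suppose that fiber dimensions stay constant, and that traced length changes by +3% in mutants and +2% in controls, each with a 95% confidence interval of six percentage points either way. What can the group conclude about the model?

The model calls for a loss of at least 25% between days 3 and 21. The mutants instead changed by +3%, with an interval running from a 3% loss to a 9% gain. Relative to controls, the difference is one percentage point, with an uncertainty of roughly eight or nine if the groups are independent. Both comparisons fall far from the prediction, so twelve flies per group gave enough precision.

Now consider whether the measurement could hide a real loss. Tracing a fixed window stands in for arbor length only if that window keeps sampling the same share of the muscle. A shrinking fiber could pack fewer branches into the same space and make the length look steady. Here the fiber dimensions are constant, and the region and depth are matched, so that explanation has little support.

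Anti-HRP marks neuronal membrane whether or not the neuron works, so silent branches would still be traced. That would matter for a claim about transmission, but this model concerns length. The stain can also label nonmotor fibers, but motor branches dominate these muscles, and considerable sprouting would be needed to cancel the predicted loss. Blind tracing makes observer bias unlikely.

Could the timing have missed the event? The two ages span exactly the period the model names, and flight deteriorates within it. Selective death of the worst mutants could flatter the older sample, but nothing described suggests heavy mortality. Loss confined to other fibers is conceivable, although that would be a narrower model than the one proposed.

The group can conclude that the predicted loss does not occur in the arbors sampled, and that the model as stated is contradicted. They should report the interval and name the fiber and region, without claiming that the synapses function normally. I am quite confident in this reading, which leaves the flight defect needing an explanation other than extensive loss of branch length there.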